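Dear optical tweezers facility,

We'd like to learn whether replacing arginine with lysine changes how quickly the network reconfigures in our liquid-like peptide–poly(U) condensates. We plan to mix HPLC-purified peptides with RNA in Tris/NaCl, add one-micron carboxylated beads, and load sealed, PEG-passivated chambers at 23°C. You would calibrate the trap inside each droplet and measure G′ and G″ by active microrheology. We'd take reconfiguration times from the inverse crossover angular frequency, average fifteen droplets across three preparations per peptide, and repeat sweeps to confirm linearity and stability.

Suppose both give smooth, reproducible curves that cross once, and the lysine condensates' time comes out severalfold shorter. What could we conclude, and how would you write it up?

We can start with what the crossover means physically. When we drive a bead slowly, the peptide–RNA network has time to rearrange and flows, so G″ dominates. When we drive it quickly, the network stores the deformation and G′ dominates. If there is only one relaxation mode, the curves meet at exactly the inverse of its time. But should we expect only one? Flexible poly(U) chains can relieve stress by changing conformation as well as by exchanging peptide partners, and both processes add to the moduli.

Suppose these modes have equal viscosities and times of 10 and 200 ms. Dissipation from the fast mode keeps G″ above G′ well past the slow mode's frequency, and we get one smooth crossing at a time of about 11 ms. Your shorter lysine time could therefore mean that the fast mode carries more of the viscosity, while the network reconfigures no faster. Calibration and repeated sweeps would not expose this, because the curves themselves would be correct.

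For now, I would write only that lysine shortens the crossover time. Then fit G′ and G″ together to two Maxwell modes, keeping a single mode if it fits as well. Compare the slow times with bootstrapped intervals, provided your sweeps reach below their inverses, and claim faster reconfiguration only if lysine's is clearly shorter.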